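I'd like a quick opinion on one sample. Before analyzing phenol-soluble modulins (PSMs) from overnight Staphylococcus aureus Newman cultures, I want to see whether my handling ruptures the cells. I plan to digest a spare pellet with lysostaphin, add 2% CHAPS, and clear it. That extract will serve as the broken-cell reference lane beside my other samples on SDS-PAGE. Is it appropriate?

It is. Such lysates recover less PSM from overnight Newman cells than washes of intact cells do, which matters when you quantify the peptide. Yours only has to display the proteins that broken cells release, and it does so whatever its PSM recovery.

Load equal cell equivalents, first removing guanidine from any sample that contains it. Fewer bands in your test samples argue against gross lysis, though they cannot exclude leakage of small peptides. Make the lysate as planned and use it as your positive control.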